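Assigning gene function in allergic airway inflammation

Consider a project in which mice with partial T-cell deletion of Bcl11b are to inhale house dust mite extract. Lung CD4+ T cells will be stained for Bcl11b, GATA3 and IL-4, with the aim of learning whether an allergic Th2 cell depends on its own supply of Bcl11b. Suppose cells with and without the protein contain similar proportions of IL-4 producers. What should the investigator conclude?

The customary reading treats the protein-positive escapers as normal and rejects an intrinsic role. Its flaw is that escapers can be defective too. In mesenteric lymph nodes of Bcl11b-floxed dLck-iCre mice infected with Heligmosomoides polygyrus bakeri, they share the deleted cells' poor Th2 response, even though mutant cells have an intrinsic defect. This is not established for allergic lungs, where escapers must be checked.

Why would they falter during the infection? The likely reason is that the deleted majority provides too little IL-4 for Th2 differentiation, although a lost allele or leftover protein in deleted cells is also possible. The procedure is the same whichever holds.

Expose separate controls, preferably Cre-only mice, to identical allergen doses. Escapers qualify as controls if they respond like those animals' lung CD4+ T cells.

To test intrinsic need, rebuild lethally irradiated CD45.1 mice with half CD45.2 mutant and half CD45.1/CD45.2 Cre-negative floxed marrow. Challenge after a minimum of eight weeks, gate out the host, and compare GATA3+ IL-4+ frequencies between donor CD4+ populations. Mutants that underperform responding controls have an intrinsic defect. Meanwhile, record any shared weakness as unresolved.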